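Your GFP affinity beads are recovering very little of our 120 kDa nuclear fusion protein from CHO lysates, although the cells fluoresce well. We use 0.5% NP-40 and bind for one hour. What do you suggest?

Your fusion is probably being discarded in the pellet, because 0.5% NP-40 often leaves chromatin-bound proteins unextracted. Try lysing for 30 minutes on ice with 400 mM NaCl, 0.5% NP-40 and protease inhibitors. Dilute to 150 mM NaCl, add 2 mM MgCl2 and Benzonase at 100 U/mL without EDTA, and incubate for 30 minutes before clearing. One hour of binding at 4°C is usually enough.

Blot equivalent amounts of pellet, input, flow-through and boiled beads with anti-GFP. If the fusion remains in the pellet, use RIPA with brief sonication, though this can disrupt complexes. A strong 27 kDa band means free GFP is competing for the beads, so work colder and check the construct. If intact fusion is in the flow-through, use more beads and bind overnight, or lengthen the linker.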